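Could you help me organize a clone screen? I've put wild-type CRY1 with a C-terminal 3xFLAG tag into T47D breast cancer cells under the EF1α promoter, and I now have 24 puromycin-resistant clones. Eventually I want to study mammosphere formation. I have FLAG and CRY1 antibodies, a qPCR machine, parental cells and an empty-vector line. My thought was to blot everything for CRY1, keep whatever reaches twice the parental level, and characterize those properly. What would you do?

Drop the twofold cutoff, and don't replace it with a gentler one. CRY1 inhibits CLOCK-BMAL1, which drives both endogenous CRY1 and the PER proteins that protect it from breakdown. A clone can have over ten times the message and well-repressed targets, yet less total CRY1 than parental cells. This is possible even without detectable rhythms. Here is the order I would follow.

1. Harvest clones and controls as matched adherent cultures. Suspension growth can lower CRY1 by itself, so don't compare spheres with monolayers.
2. Run a FLAG blot on all 24. Any full-length band earns a place in the next round, even a faint one.
3. Run an equally loaded CRY1 blot far enough to resolve the slower FLAG-tagged form. Plan exposures for parental intensity or less, and record each band and the total. Fading of the endogenous band is encouraging.
4. Make DBP qPCR your deciding assay, covering every FLAG-positive clone and both controls. Compute 2^(−ΔΔCt), where ΔΔCt is the clone's DBP-minus-reference Ct difference minus the same difference in parental cells. Choose a stable reference outside glycolysis, a pathway CRY can repress.
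5. Obtain antibodies to PER1, PER2 and BMAL1. Expect both PERs to go down and BMAL1 to go up, probably through loss of its NR1D repressors.
6. Favor clones that reproducibly repress DBP and match those changes, using control replicate variation to set your cutoffs. Discard those with no tagged protein or no target response. Don't let sphere formation influence the choice.
7. For low-protein clones, check for silencing by measuring total CRY1 mRNA. Also find out whether your antibody binds near the C terminus, where FLAG might interfere.

Carry several independent clones forward, describing them as having increased CRY1 activity. The fall in protein is sparsely documented, could partly reflect clonal variation and has no established size, so a bright clone that passes these checks is equally welcome.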